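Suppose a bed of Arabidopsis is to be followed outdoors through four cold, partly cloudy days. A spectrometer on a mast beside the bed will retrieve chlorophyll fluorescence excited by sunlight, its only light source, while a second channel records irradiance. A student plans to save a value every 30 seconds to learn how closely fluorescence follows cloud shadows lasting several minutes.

**When can frequent fluorescence readings be a problem in the cold?**

The concern arises when the same plants repeatedly receive saturating pulses. Such measurements, taken more often than hourly, are reported to inhibit chilled Arabidopsis substantially. The evidence is preliminary, and the cause might be the pulses or any dark periods that go with them. In that kind of work, one starts hourly and checks against plants spared both.

**Does that concern apply to this bed?**

It does not. The spectrometer collects light that the sunlit leaves would emit anyway, adding neither pulses nor darkness. Whichever explanation is right, these plants have the same day whether it records or sits idle. An unrecorded comparison bed would be receiving an identical treatment.

**How should the interval be chosen?**

The student should choose it in the ordinary way, from the speed of the changes and the signal quality. Thirty seconds gives several points per shadow, whereas hourly values would miss most shadows entirely. The student should keep the 30-second plan and compare fluorescence with the simultaneous irradiance.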